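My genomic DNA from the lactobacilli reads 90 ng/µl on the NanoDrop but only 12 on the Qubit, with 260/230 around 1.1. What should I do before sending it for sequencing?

Treat the sample as 12 ng/µl, give it an RNase treatment and a bead cleanup, then measure it again. The Qubit dsDNA assay is selective, whereas the NanoDrop counts everything absorbing at 260 nm. A gap this large is most likely RNA, and the low 260/230 suggests additional carryover of guanidine, phenol or polysaccharide, which lactobacilli often make in quantity.

First run about 5 µl on a 0.8% agarose gel. A low smear or rRNA bands beneath a tight genomic band point to RNA, as does a 260/280 of 2.0 or more. An absorbance peak shifted towards 270 nm suggests phenol, and a slimy prep suggests polysaccharide. Smearing down from the genomic band means degradation, which cleanup won't repair.

Add DNase-free RNase A to 100 µg/ml and incubate for 30 minutes at 37 °C. Bind with one volume of AMPure or similar beads, wash twice with fresh 80% ethanol, and elute in 25 to 30 µl of 10 mM Tris, pH 8 to 8.5. Allow for losing about a quarter, and don't overdry the beads. A genomic cleanup column also works for short reads.

Aim for a 260/280 near 1.8, a 260/230 above about 1.8, and readings within twofold of each other. The ratios are unreliable below roughly 20 ng/µl, so tell the facility and submit the Qubit value. Your concentration is enough for most Illumina preps, but long-read libraries often need 0.5 to 1 µg in total.

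If you fall short or the prep stays viscous, extract again from late exponential cells, washed in 1 M NaCl and then TE to remove polysaccharide. Digest with 20 mg/ml lysozyme plus about 100 U/ml mutanolysin for an hour at 37 °C before proteinase K, since poor lysis is the usual reason for low yields from lactobacilli.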